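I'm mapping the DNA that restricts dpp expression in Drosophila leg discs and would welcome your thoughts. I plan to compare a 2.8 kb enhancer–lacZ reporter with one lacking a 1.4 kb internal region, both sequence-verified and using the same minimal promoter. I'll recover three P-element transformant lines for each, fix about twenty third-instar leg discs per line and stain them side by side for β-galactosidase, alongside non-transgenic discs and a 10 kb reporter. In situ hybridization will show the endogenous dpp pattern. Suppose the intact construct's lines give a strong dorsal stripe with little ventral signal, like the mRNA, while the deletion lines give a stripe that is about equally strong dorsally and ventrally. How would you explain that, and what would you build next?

P elements land at different places in the genome, so each line has its own neighbouring enhancers and chromatin, which can alter reporter expression. For that to explain your result, though, all three deletion insertions would have to gain ventral expression in the same stripe, or all three intact insertions would have to be silenced just ventrally. Position effects vary from one insertion to the next, so a pattern that follows the construct across independent lines belongs to the construct. You are also comparing dorsal with ventral within each disc, which makes differences in overall line strength unimportant.

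The explanation is that the 1.4 kb region is needed for ventral repression. The remaining DNA can drive a stripe along the whole anterior–posterior boundary, consistent with activation by Hedgehog on both sides of the disc, and the deleted DNA normally holds the ventral half down. Wingless is the leading candidate for the repressive signal, because it is expressed in the ventral anterior sector and antagonizes dpp there, although the deletion does not itself identify the repressor.

I would next build three or four smaller, overlapping deletions across the 1.4 kb, each in the 2.8 kb reporter, and look for ventral derepression. Partial effects from several would suggest that repression is spread over multiple sites. In parallel, search the region for conserved dTCF motifs, test them by footprinting or gel shift, and make a full-length reporter with those sites mutated singly and together. Point mutations preserve spacing and would tie repression to specific sequences.

Finally, add the smallest candidate fragment back to the deletion construct to see whether it restores ventral silencing. If the intact reporter also switches on in ventral clones unable to transduce Wingless, you will have linked the element to the pathway.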